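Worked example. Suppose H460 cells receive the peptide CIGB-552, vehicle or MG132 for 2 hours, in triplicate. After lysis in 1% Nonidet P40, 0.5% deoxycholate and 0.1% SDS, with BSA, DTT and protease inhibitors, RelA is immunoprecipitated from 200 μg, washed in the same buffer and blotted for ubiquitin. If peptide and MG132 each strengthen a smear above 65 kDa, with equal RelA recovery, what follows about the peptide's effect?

I first need to ask whose ubiquitin I am seeing, because the blot detects anything that comes down with the beads. Bulk conjugates could stick nonspecifically, particularly after MG132 raises their abundance. To explain the peptide result, though, that background would have to rise with peptide and survive washing in three detergents, with BSA competing for sticky surfaces. I'd expect it to be minor, and a control IgG precipitation would show it.

A ubiquitinated binding partner could also contribute, since this buffer doesn't fully denature complexes. It does strip many weaker associations, however, and a smear extending upwards from RelA's own mass fits modified RelA, the protein I have deliberately enriched. I think that is the likelier main source. Boiling in 1% SDS and diluting before precipitation would make the assignment rigorous.

With equal RelA recovery, I'd conclude that CIGB-552 most likely increases the amount of ubiquitinated RelA within two hours, with MG132 showing that the assay can detect such accumulation. The resemblance doesn't mean that they share a mechanism. Faster ubiquitination, slower deubiquitination or slower clearance could each give this result, so I'd need a turnover measurement before claiming that the peptide promotes RelA degradation.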